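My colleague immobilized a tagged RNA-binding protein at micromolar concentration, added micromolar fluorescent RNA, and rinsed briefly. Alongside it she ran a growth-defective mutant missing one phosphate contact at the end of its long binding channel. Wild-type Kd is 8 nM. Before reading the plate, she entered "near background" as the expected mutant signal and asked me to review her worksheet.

I suggested changing the entry to "close to wild type." Putting the protein on the beads leaves the binding logic unchanged. The other channel contacts should still hold the RNA, and even a tenfold weaker Kd, 80 nM, lies far below her concentrations. Poor growth does not establish lost binding. A background signal would need something more, such as misfolding or much faster release during rinsing. Such mutants have behaved inconsistently across laboratories, so she should check affinity by titrating each protein against trace RNA.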